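When does a missing signal mean that something is missing?

Cell biologists test whether lipid travels between cells by separating them with a fine-pored membrane. Transfer can go undetected even though medium carried over directly delivers the lipid, possibly because the pores hold back large carriers.

Electron microscopists locate proteins with gold-tagged antibodies. These may barely label a protein within dense kidney matrix while working well on cell surfaces, probably because the bulky particles penetrate poorly.

Both blanks may reflect an obstructed route.

Exercise

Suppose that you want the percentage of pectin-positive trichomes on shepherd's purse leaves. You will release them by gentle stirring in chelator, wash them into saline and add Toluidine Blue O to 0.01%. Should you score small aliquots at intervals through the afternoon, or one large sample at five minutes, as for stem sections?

Solution

The dye, like the lipid carrier or the gold, has an obstacle to pass: a wall that has suffered little handling. Whatever fails to get through gives no signal, so an early count could be too low.

Gently stirred Arabidopsis trichomes are mostly pale at five minutes but stain within an hour, whereas vortexed ones stain in five minutes, probably because damage admits dye. In shepherd's purse this is only a suspicion, so choose the aliquots. Stain in the dark for 5, 30, 60 and 120 minutes, with a vortexed sample to confirm that the dye works. Report the pinkish purple percentage once it stops rising, and don't attribute earlier paleness to lost pectin.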